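Feeding hormone precursors to fly larvae is meant to reveal where hormone synthesis is blocked. Whatever rescues them should lie beyond the block. But cholesterol can buy one moult even when the whole pathway is weak, probably through leftover enzyme activity, so an early endpoint awards a rescue that never finishes.

Now think of a designed protein that stays folded when heated. It looks finished, yet may hardly bind its target, possibly because its helices hold the binding site askew. In both cases, we have stopped checking too soon.

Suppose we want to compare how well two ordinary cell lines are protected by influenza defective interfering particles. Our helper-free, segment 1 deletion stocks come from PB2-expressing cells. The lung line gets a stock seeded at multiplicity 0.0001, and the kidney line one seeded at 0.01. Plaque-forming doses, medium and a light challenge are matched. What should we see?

Notice that we have matched a preliminary achievement, and such measures credit material that fails later. Plaque formation is our first moult, our folded protein. Interference also demands the defective segment. So the lung line may look harder to protect, and we would blame its biology for a difference between tubes.

The producer cells supply PB2, making that segment optional. Very low seeding can then give ordinary titers with over tenfold weaker suppression, probably because particles without it multiply. Give both lines one stock. Choose it beforehand by testing the stocks side by side in a single non-complementing line, at a challenge multiplicity of 0.01, and support your choice by measuring deletion-junction RNA against segments 5 and 8.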